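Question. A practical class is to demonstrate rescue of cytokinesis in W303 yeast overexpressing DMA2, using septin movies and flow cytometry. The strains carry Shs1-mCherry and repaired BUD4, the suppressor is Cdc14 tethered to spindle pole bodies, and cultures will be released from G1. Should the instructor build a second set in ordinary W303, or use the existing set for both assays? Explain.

Model answer. Everything rests on one modified stock, whose own genes might shape a result attributed to the treatment. Similarly, protein made in E. coli can arrive phosphorylated, probably by bacterial enzymes, and mislead a kinase assay.

To spoil this demonstration, the background would have to block the rescue. That happens with hyperactive Tem1, which restores division by cytometry with W303's native BUD4 truncation, but not after repair. This suppressor, however, is tethered Cdc14, which restores division with full-length BUD4.

The instructor should therefore use the existing set throughout. Film control, defect, suppressor and combined strains, and look for the returning 1C peak that shows division.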